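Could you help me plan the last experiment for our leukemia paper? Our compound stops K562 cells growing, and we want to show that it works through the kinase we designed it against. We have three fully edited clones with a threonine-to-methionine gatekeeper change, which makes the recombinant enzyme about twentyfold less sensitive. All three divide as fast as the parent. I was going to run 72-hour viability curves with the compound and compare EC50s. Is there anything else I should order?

Order two more inhibitors: one selective for the likeliest backup kinase, and one against your target that spares that backup and that the mutant resists. Choose the backup by testing your compound on paralogs and coexpressed pathway members, particularly those with small gatekeepers.

Your clones could be dividing normally with a half-active enzyme because another kinase takes up the work. Should your compound hit both, the expected protection could be erased or inverted.

Before plating, compare drug-free phosphorylation of a separate substrate per unit enzyme. Don't substitute autophosphorylation or ATP turnover. If methionine costs much activity, try other residues.

Then titrate all three inhibitors and an unrelated drug on the parent and every clone. Estimate mutant-to-parent EC50 ratios and intervals on the log scale, repeating enough to resolve 1.5-fold changes.

Protection specific to target inhibitors supports your claim. Hypersensitivity confined to your compound and the backup inhibitor suggests compensation, leaving your claim open. No shift with a weakened enzyme is inconclusive. The compensation explanation has thin support, so test it by restoring full kinase activity.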